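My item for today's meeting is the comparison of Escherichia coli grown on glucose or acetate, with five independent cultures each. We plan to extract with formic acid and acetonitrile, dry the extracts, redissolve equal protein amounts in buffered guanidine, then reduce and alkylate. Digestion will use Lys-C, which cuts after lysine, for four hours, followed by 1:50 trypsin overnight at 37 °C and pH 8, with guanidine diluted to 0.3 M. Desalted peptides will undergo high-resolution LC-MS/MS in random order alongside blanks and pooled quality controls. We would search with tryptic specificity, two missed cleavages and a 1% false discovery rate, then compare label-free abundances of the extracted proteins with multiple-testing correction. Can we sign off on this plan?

What we will write down is an acetate-to-glucose intensity ratio for each protein. To get there, the protein has to be extracted, redissolved, cut into peptides, ionised and identified, so let's see whether any of those steps could move the ratio while the abundance stays put.

Extraction is where I'd look first. Formic acid and acetonitrile tend to favour small, soluble and basic proteins, so this won't be an even sample of the proteome. Slower growth on acetate should also lower the ribosomal share, which raises other shares when we load equal protein. But you are claiming relative abundances among the extracted proteins, and that is what equal loading measures.

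Could the acid alter what we search for? Concentrated formic acid can formylate proteins and cleave beside aspartate, particularly with heat or long exposure. That might cost some identifications, but nothing here calls for a hot acid incubation, and both groups get the same treatment. I can't see a convincing route from there to a difference between carbon sources. Drying and redissolving in buffer also deal with the acid before it meets the enzymes.

Then there's digestion. Guanidine inhibits trypsin, but 0.3 M is workable, and the more tolerant Lys-C has already had four hours. Does using two enzymes conflict with the search? Lys-C cuts after lysine, which trypsin also does, so the products are still tryptic, apart from occasional cuts before proline. Lysine-rich proteins will give some fragments too short to identify, but a given protein loses the same ones in both conditions. Two missed cleavages should cover most incomplete cutting.

That leaves the instrument and the statistics. Random order keeps drift from tracking the medium, the pooled controls show its size, and the blanks reveal carryover. Five independent cultures per group should comfortably resolve the large changes expected from this switch, and you are controlling both false identifications and multiple comparisons.

None of these objections holds up against the comparison you describe, and I'm confident in it. Yes, let's sign off on the plan as written.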